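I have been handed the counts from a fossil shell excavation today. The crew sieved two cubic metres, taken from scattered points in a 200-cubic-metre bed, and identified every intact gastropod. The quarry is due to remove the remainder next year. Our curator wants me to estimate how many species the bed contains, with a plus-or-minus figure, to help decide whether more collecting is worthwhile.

These counts arise because sieving catches common species reliably and rare ones by luck. If a logseries fits my s species and n shells, I can solve s = α ln(1 + n/α), then project S = α ln(1 + N/α) with N = 100n.

Fisher's α ln 2 variance is tempting, but it forgets that we sieved only a hundredth. My standard error should be around three to five times his. I need

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

using U = S − s, x = n/(n + α) and X = N/(N + α). I'll send S ± 1.96√Var(S), warning that it presumes one well-mixed logseries across the bed.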